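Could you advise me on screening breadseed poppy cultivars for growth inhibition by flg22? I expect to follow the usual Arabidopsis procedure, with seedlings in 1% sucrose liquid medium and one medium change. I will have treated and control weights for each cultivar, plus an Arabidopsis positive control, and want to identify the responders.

That procedure makes most responsive poppies look insensitive, even when Arabidopsis works. Remove sucrose from the treatment medium and skip the medium change. Do both, because which one matters is unsettled.

Keep seedlings in sucrose-free liquid MS with vitamins, plus 5 µM flg22 or water, for 5–7 days. Weigh at least eight per treatment and repeat independently. Expect responders to be about 25% lighter than their own controls. Reserve "insensitive" for cultivars that fail this assay and also show no reactive oxygen burst in adult leaf discs with active peptide.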